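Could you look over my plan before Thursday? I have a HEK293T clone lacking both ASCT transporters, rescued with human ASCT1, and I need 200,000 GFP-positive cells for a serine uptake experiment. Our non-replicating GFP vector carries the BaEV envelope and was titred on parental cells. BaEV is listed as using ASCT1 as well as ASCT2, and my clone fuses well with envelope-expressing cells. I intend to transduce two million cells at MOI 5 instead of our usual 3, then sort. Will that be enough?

Switch to a VSV-G vector if all you need is GFP. Human ASCT1 alone admits BaEV vectors very poorly, even when fusion is strong. Your titre mostly reflects ASCT2, so the effective titre could be a thousandfold lower or worse. Neither MOI 5 nor spinoculation will close that gap.

If you must keep BaEV, measure entry first.

1. Test several doses on your clone, parental cells and the unrescued knockout, treating all identically. Collect enough events to count about 100 positives in your clone.
2. Subtract the knockout background to get the positive fraction f.
3. Calculate relative efficiency as r = −ln(1 − f)/MOI. Predict other doses with f = 1 − exp(−r × MOI), staying within the tested range.
4. Divide the required yield by (f × recovery). If f were 0.002 and recovery 50%, you would have to sort 200 million cells.

If that is impractical, sort a few, expand them and recheck ASCT1 expression. The evidence covers few clones, so let your pilot set the numbers.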